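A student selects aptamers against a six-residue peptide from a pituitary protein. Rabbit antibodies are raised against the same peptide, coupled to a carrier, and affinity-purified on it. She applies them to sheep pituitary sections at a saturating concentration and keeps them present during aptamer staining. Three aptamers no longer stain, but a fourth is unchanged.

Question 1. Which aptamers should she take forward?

Answer. She should take forward the three blocked aptamers and set the fourth aside as probably off-target. The loss of three signals shows that the block works in these sections. Staining that persists while the intended site is occupied most likely comes from something else.

Question 2. When would that reading be unsafe, and does the concern apply here?

Answer. It is unsafe when the peptide is long enough to carry two epitopes, as one of about 14 residues is. An antiserum can then favour one stretch and leave another open to a perfectly good aptamer. Her peptide has six residues, which is no longer than a single typical linear epitope. A bound antibody leaves no realistic room for an aptamer beside it.

Question 3. What should she do next?

Answer. She can continue ordinary validation of the three, without testing the fourth for binding to antibody-captured peptide. Blocking supports recognition of the intended site, but other proteins might share so short a motif. Tissue lacking the target, if obtainable, would provide a stronger check.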